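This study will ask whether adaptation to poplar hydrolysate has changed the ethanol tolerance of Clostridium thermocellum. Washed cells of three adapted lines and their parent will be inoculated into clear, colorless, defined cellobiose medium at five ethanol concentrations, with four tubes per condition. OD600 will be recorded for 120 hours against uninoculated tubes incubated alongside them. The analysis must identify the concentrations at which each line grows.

An optical density reading combines scattering by cells with absorbance by the liquid, so a sterile blank works whenever its liquid matches that of the culture. The match can fail in poplar hydrolysate, which both parental and tolerant C. thermocellum can lighten enough to produce negative readings. In that medium, a flat curve would require a same-culture supernatant blank or an independent biomass assay before being scored as no growth.

Here, hydrolysate belongs only to the history of the strains. The cells enter a colorless medium after washing, leaving no background color whose loss could mask growth. We will therefore use the ordinary blanks.

For every tube, net OD will be the culture reading minus the matching sterile reading at that time. We will subtract the initial net OD and score growth when the mean increase exceeds replicate noise. Ethanol-free tubes will verify each inoculum. We will report the highest tested concentration permitting growth for each line, and describe flat curves as showing no detectable growth within 120 hours, without ruling out a later start.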